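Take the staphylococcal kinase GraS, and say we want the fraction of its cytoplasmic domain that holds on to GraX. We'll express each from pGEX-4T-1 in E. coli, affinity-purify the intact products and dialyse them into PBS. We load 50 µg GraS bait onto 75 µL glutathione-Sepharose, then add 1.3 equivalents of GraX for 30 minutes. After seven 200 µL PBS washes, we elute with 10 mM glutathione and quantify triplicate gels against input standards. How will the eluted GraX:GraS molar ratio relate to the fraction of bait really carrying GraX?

My gel will report any GraX that stays on the beads and comes off with glutathione, so I need to ask what could hold it there. Both proteins come from pGEX-4T-1 and are purified intact, which means GraX carries GST too and can bind the resin directly.

Could the bait have filled the available sites? At roughly 5 to 10 µg of capacity per µL, 75 µL of resin holds several hundred micrograms. The 50 µg of bait leaves room for essentially all the GraX, and PBS washes will remove little of it. I might also worry about nonspecific sticking to GST or Sepharose, but after seven washes that should be minor beside direct affinity capture. If GraS and GraX never interacted, I would still see two strong bands.

I therefore expect an eluted ratio near the input ratio, roughly 1.3, whatever fraction of bait really carries GraX. To measure binding, I would cleave GraX's tag with thrombin, remove the protease, free GST and uncleaved fusion, and repeat alongside GST-only beads. The background-subtracted ratio would then estimate the complex that survives washing, which for one-to-one binding is a lower bound on the original occupancy.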